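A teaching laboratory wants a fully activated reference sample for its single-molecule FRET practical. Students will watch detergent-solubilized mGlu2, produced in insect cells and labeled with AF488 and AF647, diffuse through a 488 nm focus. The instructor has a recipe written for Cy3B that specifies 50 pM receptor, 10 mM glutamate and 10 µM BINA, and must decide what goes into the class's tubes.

1. Why does simply copying the recipe fall short?

BINA raises fluorescent background at 488 nm, masking bursts that subtraction cannot restore.

2. What should the instructor change?

The tubes should contain 1 µM BINA. Alongside 10 mm-scale saturating glutamate, kept at 10 mM, this leaves bursts discernible and still fully reorients mGlu2.

3. How can this advice, which rests on one setup, be checked?

Ligand blanks should read well below the burst-search threshold, and a green-excited reorientation sensor should show equal active fractions at 1 and 10 µM.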